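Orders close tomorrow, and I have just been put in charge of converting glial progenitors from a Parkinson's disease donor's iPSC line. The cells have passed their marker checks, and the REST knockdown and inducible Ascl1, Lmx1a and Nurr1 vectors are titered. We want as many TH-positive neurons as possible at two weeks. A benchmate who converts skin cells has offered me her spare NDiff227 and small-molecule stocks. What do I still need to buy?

I need Neurobasal and B27, because the starting cell decides the medium. Her fibroblasts benefit from CHIR99021, whereas it lowers TH conversion in glial progenitors, and NDiff227 suits my cells poorly even without it. Borrowing the whole recipe could cost me around nine in ten potential TH neurons while leaving general neuronal staining respectable. So I will use no CHIR99021, SMAD inhibitors or valproate at any stage.

Doxycycline goes into the glial medium at 2 µg/mL one day after transduction and stays in every feed. From day 3, those feeds will be B27/Neurobasal with the customary 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP.

I also need antibodies. On day 14, I want TH counts per well and per TAU-positive neuron, DDC for confirmation, and GFAP and Ki67 for the glia that will carry on growing.

Support for this recipe is narrow, so her stocks can serve for a side plate. I will try both bases with complete, CHIR99021-free and absent cocktail, then repeat with separate batches.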